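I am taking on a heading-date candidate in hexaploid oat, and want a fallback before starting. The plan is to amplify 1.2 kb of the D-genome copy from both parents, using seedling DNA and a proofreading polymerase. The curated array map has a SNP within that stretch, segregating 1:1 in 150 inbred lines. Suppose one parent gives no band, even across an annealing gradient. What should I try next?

My instinct would be to redesign the primers, since the SNP seems to promise a template. But I would have two tests disagreeing about one sequence, and they need not be equally selective. With close relatives of the target in the tube, the more tolerant test can respond although the target is absent. The test that appears broken may be the accurate one.

Here the array probe could be seeing the A or C copy, while my primers correctly find no D. Further D-specific pairs would only give further blank lanes, and I could overlook a loss covering many candidates.

I know that in oilseed rape a marker can distinguish the parents and segregate 1:1 despite sitting in a segment that one of them has lost, probably by hybridising to the homoeologue. I can't assume this in oat, where a primer-site mismatch remains plausible. I need evidence that separates the two.

I'll begin by asking for the markers dropped during curation and laying them along the chromosome. A sizeable loss should appear as neighbours failing together in the bandless parent and the same half of the lines, perhaps with an occasional successful call among them.

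Then I'll place primers in sequence conserved among the homoeologues, around bases unique to D, and Sanger sequence both parents. Both should amplify either way. If the D peaks are missing from just the troublesome parent, I'll follow up a probable loss with long-read depth. If they are there, I'll redesign the specific primers.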